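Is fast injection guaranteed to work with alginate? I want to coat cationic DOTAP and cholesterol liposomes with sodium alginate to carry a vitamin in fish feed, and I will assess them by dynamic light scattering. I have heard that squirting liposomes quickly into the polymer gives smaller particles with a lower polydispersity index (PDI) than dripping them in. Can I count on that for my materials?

No, though it is the right starting point. The benefit is established at bench scale for DPPC, cholesterol and stearylamine liposomes containing glycocholate and coated with Eudragit S100, and even there its magnitude is uncertain. It isn't universal: when chitosan is added to liposomes, rate can make no difference. With different lipids and a different polymer, you should check as follows.

1. Make one batch at about 5 mM lipid and record its size, PDI and zeta potential before coating.
2. Prepare enough alginate to keep it in excess, and stir vigorously, at around 1000 rpm. The usual S100 concentration is 2.5 mg/mL, but that may be too high for another polymer.
3. Split the batch and add portions to equal volumes of alginate at 10 µL/s, at 250 µL/s (four seconds per milliliter) and in one quick injection. Run each in triplicate. Don't substitute a series of gentle rates, because with S100 everything from 5 to 50 µL/s looks similar, which hides the effect.
4. Stir each sample for 30 minutes.
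5. Compare size and PDI with the uncoated readings. For orientation, a good S100 coat adds about a third to the diameter and leaves PDI slightly above 0.1. Zeta potential will confirm coating but won't pick out the better rate. Electron microscopy can expose clusters that a low PDI misses.
6. If aggregation continues, keep the stirring fast and dilute the liposomes. Then try alginate concentrations both below and above the original. Too little polymer causes clumping, but raising it is no sure cure. Extra chitosan, for instance, can increase size or PDI, although that applies to slow addition in other formulations, so the procedure or lipids could be responsible.

Take 250 µL/s as your working rate, and conclude that rate is unimportant for your feed particles only if neither fast method beats the slow one.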